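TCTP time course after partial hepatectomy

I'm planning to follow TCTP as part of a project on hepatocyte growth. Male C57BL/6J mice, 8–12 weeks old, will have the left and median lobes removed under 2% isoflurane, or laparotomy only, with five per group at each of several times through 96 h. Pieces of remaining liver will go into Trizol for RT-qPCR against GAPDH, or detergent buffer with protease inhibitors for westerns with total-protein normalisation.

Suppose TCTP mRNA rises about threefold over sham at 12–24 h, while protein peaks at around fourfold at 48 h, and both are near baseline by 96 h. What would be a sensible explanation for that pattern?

Let's imagine we conclude that regenerating hepatocytes induce TCTP and turn out to be wrong, even though the shams and loading looked fine. One thing those controls can't see is which cells made the signal, since our lysate includes macrophages, endothelium and stellate cells.

We can put rough numbers on that. Non-parenchymal cells are numerous but small, and supply perhaps a tenth of liver protein. If they held a tenth of baseline TCTP, they would need about a thirtyfold increase to raise the total fourfold on their own. Even starting with a third, they would need tenfold. TCTP is already abundant in hepatocytes, and this surgery leaves the remnant with little necrosis or infiltration. Non-parenchymal proliferation also mostly comes later, around days three to four, when our signal is fading. They may contribute, but they are unlikely to explain the peak.

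We might also be misled by GAPDH shifting with the remnant's metabolism. It would have to fall by two-thirds to create the whole mRNA rise, which is unlikely, and that wouldn't explain a protein increase measured against total protein. It could alter the exact fold change without changing the pattern.

So the sensible explanation is a transient induction of TCTP, mainly in hepatocytes, as part of regeneration. The mRNA rises at 12–24 h as the cells grow and move through G1. Protein takes time to accumulate, probably helped by growth-driven mTORC1 signalling, which promotes TCTP translation, and it peaks at 48 h, around the main wave of DNA synthesis and mitosis. As that wave subsides, synthesis falls, and turnover and dilution by growth bring the level back by 96 h. This ties TCTP to the proliferative phase, although showing that it drives growth would take a hepatocyte-specific knockdown or deletion.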